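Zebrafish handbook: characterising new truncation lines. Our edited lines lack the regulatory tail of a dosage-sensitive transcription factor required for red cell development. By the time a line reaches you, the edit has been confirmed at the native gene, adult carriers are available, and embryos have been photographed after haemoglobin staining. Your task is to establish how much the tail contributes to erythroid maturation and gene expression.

The customary test compares homozygotes with wild-type siblings, which assumes equal protein. Losing a regulatory tail can double or triple a factor's abundance, so even plainly anaemic embryos may be partly rescued.

1. Cross Δ/+ with null carriers (+/−) at the start, because Δ/− fish may have more normal protein levels. Also breed Δ/Δ and complete nulls.
2. Stain stage-matched cells for intracellular flow with an antibody that binds outside the deletion, so that both forms are detected.
3. Calculate R = (mutant − null)/(wild type − null) from geometric means. The subtraction removes background.
4. Compare +/+ chiefly with whichever of Δ/− and Δ/Δ has R closest to one, since this best isolates the tail's contribution. If Δ/− undershoots, compare it with +/− too.
5. Score both mutants. Worse anaemia with less protein in Δ/− supports compensation, provided +/− looks nearly normal.
6. Check cell stage before scaling results to nulls, which may arrest earlier.

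This precaution rests on one mouse factor, so measure every line. Homozygotes are adequate when protein is unchanged.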